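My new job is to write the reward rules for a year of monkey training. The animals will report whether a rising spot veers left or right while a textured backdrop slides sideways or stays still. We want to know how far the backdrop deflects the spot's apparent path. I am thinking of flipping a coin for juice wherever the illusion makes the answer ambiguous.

Coin flips would often contradict perception. That makes simulated learners shift their context-specific criteria, shrinking the measured illusion. Monkeys can show a similar decline, most likely by the same route.

In simulations with constant perception, the remedy is to refit all contexts jointly after each trial, separating shared decision bias from perceptual bias, which is zero for the still backdrop. "Right" pays above that context's estimated perceptual bias alone, and "left" below.

I'll plot biases against the still backdrop from day one, keep the coin while they're convincingly flat, and try that rule first if they shrink.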